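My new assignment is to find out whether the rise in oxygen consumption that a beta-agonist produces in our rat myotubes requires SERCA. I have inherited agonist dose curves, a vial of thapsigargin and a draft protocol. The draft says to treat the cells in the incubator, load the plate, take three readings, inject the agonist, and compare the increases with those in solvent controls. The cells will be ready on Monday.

Those first three readings would come from cells already exposed to the drug. In adipocytes, thapsigargin can elevate resting respiration and leave the agonist peak untouched. If my myotubes do likewise, I would see a shorter climb and mistake it for inhibition. I cannot assume that muscle behaves like fat, so I need to measure the shift here.

I will move the treatment into the run. I will record untreated respiration (B), inject thapsigargin or solvent, follow it for about an hour (D), and then stimulate and capture the peak (P). From group means I will compute 1 − (P − B)drug / (P − B)solvent. Subtracting drug-only wells is no substitute, since I do not know that the two effects add.

If P − D drops while P − B holds, I have not shown a requirement for SERCA. If P − B drops too, I will exclude toxicity before believing it. I also want FCCP wells to show whether the cells have respiratory headroom, and a knockdown of the relevant SERCA isoform as an independent test.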